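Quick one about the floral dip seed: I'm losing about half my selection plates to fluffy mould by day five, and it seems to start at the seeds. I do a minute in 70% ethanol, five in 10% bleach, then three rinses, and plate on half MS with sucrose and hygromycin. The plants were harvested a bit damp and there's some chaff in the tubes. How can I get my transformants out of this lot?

Dry and clean the seed, then drop the sucrose. Damp chaff is almost certainly carrying the fungus and shielding it from the bleach. Leave the seed open over silica gel for about a week, then sieve it through a tea strainer and roll it across paper to remove debris.

Assuming this is Arabidopsis, treat about 50 microlitres of seed per tube with 70% ethanol for a minute, then fresh 20% household bleach with 0.05% Tween 20 for ten minutes, mixing throughout. Rinse five times and spread thinly in sterile 0.1% agar on sugar-free half MS with 15 to 25 mg/L hygromycin. Try a small batch first to check germination, and use plenty of plates so each outbreak costs little.

For faster selection, stratify for two days, give six hours of light, two days of darkness and then a day or two of light. Resistant seedlings have long hypocotyls, so you can pick them before most mould takes over. Move promising seedlings off your current plates now, too, and confirm them later by PCR.

If mould persists, it's probably inside the seed coat. Add Plant Preservative Mixture at 1 to 2 mL/L, or sow on soil and screen pooled leaves by PCR as a last resort. Cefotaxime and Timentin won't help, as they only deal with bacteria.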